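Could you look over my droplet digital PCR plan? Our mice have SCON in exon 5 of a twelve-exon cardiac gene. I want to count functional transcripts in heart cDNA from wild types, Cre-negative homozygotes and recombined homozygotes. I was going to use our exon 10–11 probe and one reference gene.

Add a probe across exons 5–6. SCON's donor can join exon 6 directly, omitting the end of exon 5 from some transcripts before Cre and practically all afterwards, and your 10–11 probe would still count them. Divide each concentration by the reference gene's, then express it as a percentage of wild type. Experience differs among labs, so also sequence RT-PCR products running from exon 4 to exons 6 and 7. If your allele skips, try a site where that loss causes a frameshift and early stop. Base your intact-transcript estimate on 5–6.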